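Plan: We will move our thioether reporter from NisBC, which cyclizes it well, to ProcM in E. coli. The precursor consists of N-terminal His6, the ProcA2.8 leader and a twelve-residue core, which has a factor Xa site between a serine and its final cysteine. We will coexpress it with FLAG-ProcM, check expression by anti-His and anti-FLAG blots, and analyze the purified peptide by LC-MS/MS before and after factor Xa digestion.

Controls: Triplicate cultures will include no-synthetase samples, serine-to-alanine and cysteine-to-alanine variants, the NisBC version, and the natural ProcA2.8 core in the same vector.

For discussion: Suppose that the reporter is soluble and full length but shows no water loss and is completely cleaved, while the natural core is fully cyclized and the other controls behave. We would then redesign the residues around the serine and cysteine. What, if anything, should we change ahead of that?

Our natural ProcA2.8 core is the most informative comparison, because it shares the reporter's vector, His6 tag, leader and FLAG-ProcM. If it is fully cyclized, then the tagged enzyme is active, the tagged leader is recognized, and our expression conditions supply what the reaction needs. That leaves little reason to move a tag, change the leader or adjust induction. The reporter could accumulate to a higher level than the natural precursor, but an overloaded enzyme should give partial modification, and we are supposing none at all.

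The NisBC version tells us less about ProcM, since it uses another leader and different chemistry. NisB activates serine by glutamylation, whereas ProcM phosphorylates it, so the two need not accept the same neighbors. What that control does establish is that the ring can form and that our readout can detect it.

We can also set aside the main ways of missing a product. Soluble, full-length peptide argues against aggregation or truncation. Ring closure itself causes no mass change, but it requires prior dehydration, so the absence of water loss places the block at or before that step. A stalled phosphoserine or a glutathione adduct of dehydroalanine would appear as a heavier species in the LC-MS/MS we already plan. Complete cleavage by factor Xa agrees with an unmodified linear peptide, giving us two measurements that point the same way.

What remains is the core itself. Ours is shorter than the natural one, places its serine at its own distance from the leader, and surrounds it with different residues, including the protease site. Any of these could hinder dehydration, and the result would not tell us which. However, they are all properties of the sequence we already propose to redesign, and making variants is the direct way to distinguish them. Since the cysteine cannot react until the serine is dehydrated, we should expect changes around the serine to be the more informative ones at first.

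We can be fairly confident that this outcome would mean ProcM handles our core poorly, though less sure that the first variants will cure it. Nothing needs changing beforehand, so we should run the plan as written and go ahead with the redesign if that is what we see.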